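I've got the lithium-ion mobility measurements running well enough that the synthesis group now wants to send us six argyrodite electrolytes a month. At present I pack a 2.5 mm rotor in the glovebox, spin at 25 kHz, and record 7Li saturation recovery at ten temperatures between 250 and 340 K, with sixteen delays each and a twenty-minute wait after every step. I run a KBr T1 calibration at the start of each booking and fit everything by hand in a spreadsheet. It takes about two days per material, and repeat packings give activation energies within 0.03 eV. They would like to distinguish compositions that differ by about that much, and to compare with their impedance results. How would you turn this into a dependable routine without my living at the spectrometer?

I'd move the routine to automated static measurements on sealed samples. You rarely need MAS for 7Li T1 in these fast conductors, and dropping it removes frictional heating and leaky caps. Flame-seal about 100 mg in a glass tube under vacuum, keeping the powder cool and within the coil. If you only have the MAS probe, use sealed inserts without spinning.

Precision needs attention first, because your repeatability equals the difference they want to see. Pack one material three times and measure one packing three times. Extra scatter between packings points to handling or moisture, while similar scatter points to temperature or fitting. Aim for a standard deviation of 0.01 eV, and run close comparisons in triplicate.

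Check your existing curves for flattening too, since many argyrodites have a T1 minimum in or near your range, making the slope depend on which points you fit. If the probe allows, cover roughly 170 to 400 K, and fit either a consistently defined flank or the whole peak with a modified BPP model.

Script the temperature steps, using ten to twelve logarithmically spaced delays out to five times T1. Repeat a quick T1 after one step to find the real settling time, which may be only ten minutes. Check tuning across the range, and finish by repeating the first temperature to catch degradation. Each material should fit into an unattended night. Have one script fit everything and flag poor residuals.

Calibrate fully once at fixed gas flow, then check two points monthly alongside a sealed reference argyrodite. KBr T1 changes little near room temperature and is calibrated only to about 296 K, so it can misjudge the span and bias every activation energy. This doesn't affect every setup, so check yours against the 79Br shift and sealed methanol (180 to 330 K), adopting methanol's scale if a second method supports its span within 1 to 2 K. Use lead nitrate for the warmer points.

Warn the synthesis group that the low-temperature T1 flank reflects local hops and usually gives a lower barrier than impedance, which measures long-range transport and often includes grain boundaries. The minimum's position may rank compositions better than the slope. For the most promising materials, add T1rho to reach slower motion, or pulsed field gradient diffusion for the most direct comparison with conductivity.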